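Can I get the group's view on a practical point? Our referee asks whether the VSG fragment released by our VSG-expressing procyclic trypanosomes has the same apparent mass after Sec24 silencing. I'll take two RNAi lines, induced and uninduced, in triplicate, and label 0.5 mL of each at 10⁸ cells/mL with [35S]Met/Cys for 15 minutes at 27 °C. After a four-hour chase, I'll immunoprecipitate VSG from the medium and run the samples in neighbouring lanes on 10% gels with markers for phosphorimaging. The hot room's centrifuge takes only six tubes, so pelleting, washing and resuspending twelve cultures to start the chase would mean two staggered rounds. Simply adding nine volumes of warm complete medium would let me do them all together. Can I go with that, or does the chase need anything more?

A tenfold dilution leaves the radiolabel in the culture, so the first concern is continued incorporation. Complete procyclic media typically contain methionine and cysteine or cystine at tens to hundreds of micromolar, whereas the label is usually present at around a micromolar or less. Nine volumes should therefore lower its specific activity enormously. Some residual incorporation could blur a precise export half-time, but the referee is asking about band position, and a fragment labelled slightly late migrates just like one labelled during the pulse.

A misleading mass would be more likely to arise if stressed cells leaked proteases or cell-associated VSG into the medium. Dilution, however, brings the cultures to 10⁷ cells/mL in fresh, warm medium, a comfortable density for procyclics over four hours, and spares them pelleting and resuspension. Any damage from Sec24 silencing itself would occur with either method. Skipping the wash also retains anything released during the pulse, but 15 minutes allows little export of new protein, and that material comes from the same cells under comparison.

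Each sample will contain 5 mL of medium, a manageable volume for immunoprecipitation, and free label is removed in the bead washes. Silencing may reduce release and weaken the band, but that would not move it. Serum content is the same throughout, and the neighbouring uninduced lanes already provide the comparison needed to reveal a shift. Cells must still be removed at the end, although a few minutes between two spins should be immaterial to fragment size after four hours.

None of these concerns gives washing an advantage for this measurement, so dilution can be adopted with high confidence. Add 4.5 mL of complete medium at 27 °C to each culture and chase all twelve together. The chase needs nothing more.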